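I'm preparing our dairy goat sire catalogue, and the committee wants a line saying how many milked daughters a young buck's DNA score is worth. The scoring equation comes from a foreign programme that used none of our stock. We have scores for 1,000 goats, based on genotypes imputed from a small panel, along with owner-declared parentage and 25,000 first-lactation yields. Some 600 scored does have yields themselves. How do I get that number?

Daughter equivalents are approximately [r²/(1 − r²)] × (4 − h²)/h², where h² is yield heritability and r is the genetic correlation between score and yield. Obtain both from a two-trait pedigree REML analysis, leaving the two residual variances and their covariance free, since many does have both records.

Don't assume the score is perfectly heritable. Misassigned bucks and imputation mistakes can make half its variance residual, and counting that as genetic should roughly halve r², badly underselling the test. This is reasoned rather than demonstrated, so try the constrained model too. Publish the free estimate with its uncertainty.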